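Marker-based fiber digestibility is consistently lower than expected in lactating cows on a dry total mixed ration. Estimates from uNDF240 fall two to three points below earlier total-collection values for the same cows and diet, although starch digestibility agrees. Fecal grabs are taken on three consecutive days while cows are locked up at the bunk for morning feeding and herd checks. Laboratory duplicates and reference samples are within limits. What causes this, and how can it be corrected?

The likeliest cause is sampling at morning feeding. On a dry ration fed once each morning, the ratio of uNDF240 to NDF in feces tends to be lowest from feeding until about four hours afterward and highest at 10 to 12 hours, so three morning grabs repeat the same underestimate. A ratio only 4 to 5% below the daily mean would explain your gap. Starch agrees because it is so completely digested that marker error barely moves the result.

To correct it, collect eight samples per cow at nine-hour intervals over three days, which represents every three hours of the clock. Dry at 55°C and composite equal dry weights. Keep feeding times and diet steady, and analyze the usual morning grabs alongside the composites. If the composites come out two to three points higher, you have confirmed the cause.

For routine work, sample about 8 hours after feeding on three days, or average your morning grab with one at 12 hours so that trough and peak roughly offset. These times may shift with the herd and feeding schedule, so check either shortcut against the composites first.

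If the morning grabs and composites both remain low, check whether the feed sample represents what was eaten. Cows readily sort a dry ration against long, uNDF-rich particles, so using the offered TMR overstates marker intake and understates digestibility. Compare TMR and refusals with a Penn State separator, then weigh and analyze the refusals and subtract their NDF and uNDF240 from the amounts offered.

The third possibility is incomplete marker recovery, often because fine fecal particles escape through bags or filters. Good duplicates and forage reference samples won't reveal this. Run feed and feces together, ash-corrected, using glass fiber filters of about 1.5 µm. Any retained total-collection samples give you a direct check, since fecal uNDF240 output should be close to 100% of intake.

Should the gap survive these checks, repeat total collection on four to six cows for four or five days with simultaneous grabs, because intake or forage quality may have changed since the earlier work. Where only morning lockup is practical, treat the results as relative values that probably run low, and report the sampling time. I wouldn't add a fixed correction, as the bias can differ between diets.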